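A dark band appears at the same height on Western blots probed with antibodies from different suppliers. It can still be the wrong protein, probably because the antibodies recognise overlapping regions and cross-react alike. Confirmation counts for little when one fault could deceive every test, so an antibody against an unrelated region is needed.

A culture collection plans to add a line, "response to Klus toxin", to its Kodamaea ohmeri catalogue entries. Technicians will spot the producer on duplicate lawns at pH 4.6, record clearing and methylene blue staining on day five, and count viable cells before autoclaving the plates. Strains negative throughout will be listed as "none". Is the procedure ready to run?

The three readouts overlap as the antibodies do, all recognising inhibition or death. Here the overlap favours a false negative, and the catalogue would mislabel any strain that reacts without being harmed.

Such a strain exists in this species. Its response is a white, raised halo, enriched in elongated cells, which emerges late and is easily mistaken for heavy growth. The procedure therefore needs amending. Postpone autoclaving until after a known halo-forming pair has developed its ring. Count elongated and normal cells beside the spot and in distant lawn, and include a toxin-cured producer, which should give no halo if the toxin is responsible. Without these additions, the entry should read "no killing detected; morphology not assessed".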